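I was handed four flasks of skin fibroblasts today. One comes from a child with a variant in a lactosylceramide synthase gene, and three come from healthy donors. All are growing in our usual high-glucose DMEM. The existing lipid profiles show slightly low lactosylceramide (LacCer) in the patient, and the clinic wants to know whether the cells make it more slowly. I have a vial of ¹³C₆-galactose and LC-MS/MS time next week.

The medium is my biggest decision. My instinct is to remove glucose so that the label faces less competition, but that reportedly gives much poorer labeling, and so does low-glucose DMEM. These cells need glucose for energy and lipid building blocks, while galactose has its own route to UDP-galactose. Restriction may therefore slow synthesis more than it improves enrichment, although that explanation is untested. I am staying at 25 mM.

1. I will seed roughly 100,000 cells per well in 12-well plates, including all three controls because healthy lines vary.
2. The following day, without starving them, I will give fresh growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose.
3. I will collect every line at 7, 24 and 38 hours and extract the equivalent of 30–50 µg of protein with internal standards.
4. I will set singly charged precursors to unlabeled m/z + 6.02 × n, with n being the number of labeled hexoses. Hexosylceramide needs n = 1, LacCer and GM3 need 1 and 2, and Gb3 needs 1 through 3. UDP-galactose epimerizes to UDP-glucose, so I expect most labeled LacCer and GM3 at M+12. Counting just M+6 would leave me at least threefold low. Amino sugars take up little label and can wait.
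5. I will add together labeled LacCer, GM3 and Gb3, since new LacCer is consumed to make the other two, and compare the lines at matched times.
6. Before interpreting a difference, I will verify that labeled product climbs over time and that M+12 predominates in labeled LacCer and GM3.

The support for this medium is qualitative, and it may not be optimal. If we ever want less glucose, I will first test 0, 5 and 25 mM for 24 hours at fixed tracer, examining labeled amount per milligram of protein as well as labeled fraction.

Without precursor enrichment, I can report only relative incorporation. If the patient looks low, a one- to two-hour ³H-sphingosine pulse will provide an independent check.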